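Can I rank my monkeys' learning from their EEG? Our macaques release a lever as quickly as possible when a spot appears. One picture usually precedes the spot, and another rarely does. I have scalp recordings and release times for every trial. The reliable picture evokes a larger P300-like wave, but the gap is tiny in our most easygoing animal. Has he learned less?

Best answer: He may know the pictures well and seldom bother to prepare. In humans, this enhancement appears to follow cue use on each trial.

Within each monkey, pair correct trials from the two pictures with release times within 10 ms, and average the amplitude differences. Repeat at 5 and 15 ms. Then, for the reliable picture alone, subtract the slowest third's amplitude from the fastest third's. If pairing erases your gap and speed recreates it, test knowledge with a choice task.

Human findings are mixed and may not transfer, so check both contrasts in your animals.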